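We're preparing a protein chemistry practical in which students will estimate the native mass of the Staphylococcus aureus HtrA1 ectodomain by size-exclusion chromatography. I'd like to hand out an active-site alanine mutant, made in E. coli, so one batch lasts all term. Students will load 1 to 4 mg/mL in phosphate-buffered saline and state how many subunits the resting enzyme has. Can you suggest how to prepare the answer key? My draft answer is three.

Base the key on the active protein, and don't assume three. The wild-type S. aureus HtrA1 ectodomain can be purified and comes off a sizing column as a monomer, although a different buffer or a higher concentration might promote assembly.

Your mutant needs checking as well. In pneumococcal HtrA, the equivalent substitution produces hexamers alongside monomers with no substrate added, even though the wild type is monomeric. We can't yet say whether that carries over to HtrA1, and a whole class running only the mutant would have no way to tell.

Before term, purify both versions and confirm that the wild type is undegraded and active. Run them on one calibrated column in the class buffer, each at 1, 2 and 4 mg/mL. Reinject the peaks to see whether they redistribute, and send any ambiguous species for light scattering or ultracentrifugation. Word the question so that it refers to the soluble ectodomain.

If the traces overlay, hand out the mutant. If they differ, give students both traces and mark the wild type's state as the correct answer.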